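Trypan blue staining is meant to tell living cells from dead ones, because only the dead let the dye in. It ought to be useless on coral algae killed with formalin. Yet algae that were alive when fixed reportedly still exclude it, for unknown reasons, so their earlier condition can be scored.

Fluorescent labels offer a second case. Soluble ones vanish from thawed brain sections, probably by leakage, but those fused to proteins threaded repeatedly through the membrane still glow after ethanol and xylene. In both cases, the one property being read outlasts the ruin of the cell.

Consider a worked case.

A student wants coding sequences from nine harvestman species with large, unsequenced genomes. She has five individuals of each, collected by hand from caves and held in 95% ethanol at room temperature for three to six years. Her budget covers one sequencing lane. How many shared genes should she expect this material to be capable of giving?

It is easy to answer "a few dozen, from DNA", judging the molecules by how the animal was treated. But ethanol storage corresponds to the formalin or xylene, and overlapping RNA fragments, which are all an assembler requires, correspond to the readable remnant. The low answer could discard most of the available genes. The analogy cannot supply a yield, however, and harvestmen need their own test.

Spiders stored this way for years can give transcriptomes with BUSCO gene recovery near 90% and a few thousand shared single-copy genes, probably because dehydration slows RNA breakdown. She should treat that as a plausible target and try RNA before turning to DNA. Keeping vouchers, she should grind a few whole animals, including the oldest, over liquid nitrogen, extract with TRIzol and glycogen carrier, and sequence amplified cDNA. Counting complete and fragmented BUSCOs separately should show whether the rest are worth processing.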